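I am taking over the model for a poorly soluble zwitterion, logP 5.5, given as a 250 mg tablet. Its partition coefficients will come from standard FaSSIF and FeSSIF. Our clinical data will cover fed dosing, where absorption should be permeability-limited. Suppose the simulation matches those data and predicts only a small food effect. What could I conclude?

I would be testing an input under conditions where it hardly affects the output. Once another step limits a process, even a badly chosen constant can give a good fit.

Permeability would control my fed curve, leaving the coefficients untested, while the fasted curve could depend heavily on them. I could claim a good fed description, but the small food effect might just reflect overpredicted fasted exposure.

Standard media lack oleic acid, which can halve such a compound's fasted solubility and shift fed solubility in either direction with pH. That rests on one drug, with no established mechanism, so I should check mine. I will measure both media with and without oleic acid and cholesterol (0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 fed), fit each pair separately, and report both food-effect predictions until we have fasted clinical data.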